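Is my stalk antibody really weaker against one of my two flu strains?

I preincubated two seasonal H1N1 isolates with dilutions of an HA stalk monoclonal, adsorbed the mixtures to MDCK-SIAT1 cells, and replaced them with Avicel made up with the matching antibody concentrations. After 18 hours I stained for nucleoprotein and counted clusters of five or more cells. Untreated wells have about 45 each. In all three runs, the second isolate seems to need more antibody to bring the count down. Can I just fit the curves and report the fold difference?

The usual approach is to fit the counts and take the EC50 as the antibody's potency, and its weakness is that the answer depends on when the antibody was present. Many protocols remove it with the inoculum. Because a cluster needs spread as well as entry, and a stalk antibody can do much of its work after entry, that removal can inflate the EC50 by roughly an order of magnitude.

Your Avicel contained the matching concentrations, though. Both isolates faced antibody from preincubation until the end of the assay, so that problem does not arise. Go ahead with the standard analysis.

1. Average the untreated counts separately for each isolate in each run. About 45 per well is a comfortable number to work with.
2. Convert every treated well to percent inhibition, using 100 × (1 − treated count / matching untreated mean). Keep your five-cell cutoff for both isolates.
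3. Fit a sigmoid curve against log concentration for each isolate and run. Check that your dilutions bracket 50% inhibition, and take the EC50 from the fit.
4. Within each run, divide the second isolate's EC50 by the first isolate's.
5. Take the logarithms of the three ratios, calculate their mean and its 95% t interval, and transform back. This gives the geometric mean fold difference with its uncertainty.
6. Report both EC50s and the ratio, along with the cell line, the 18-hour incubation, the cluster cutoff and the fact that exposure was continuous. Readers need those details to compare your values with anyone else's.

If the interval lies above one, you can say that the antibody is less potent against the second isolate in this assay. That statement covers entry and spread together, which is what your question calls for, and the plates you already have are suitable for answering it.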